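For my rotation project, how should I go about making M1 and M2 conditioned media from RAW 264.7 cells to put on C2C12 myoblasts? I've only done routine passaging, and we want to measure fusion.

I'd polarise the cells, wash away the stimuli, then collect in serum free DMEM. That matters because LPS, IFN-γ and IL-4 all affect myoblasts directly, and leftover FBS delays differentiation.

1. Seed low passage RAW cells at about 400,000 per well in six well plates, in DMEM with 10% heat inactivated FBS, and leave overnight. Lift them by gentle scraping.
2. Treat for 24 hours with 100 ng/mL LPS plus 20 ng/mL mouse IFN-γ for M1, or 20 ng/mL mouse IL-4 for M2. Keep untreated wells as M0. Spin and freeze these early media.
3. Wash gently three times with warm PBS and add 2 mL serum free DMEM for 24 hours. If many cells die, shorten this to 12 hours or include 2% horse serum.
4. Spin the medium at 500 g for 5 minutes, filter at 0.22 µm and freeze single use aliquots at minus 80°C. Count the remaining cells and normalise to that, because M1 cells largely stop dividing.
5. Confirm polarisation by qPCR, using Nos2 and Tnf for M1, and Arg1 and Mrc1 for M2. Washing also discards the early M1 cytokine burst, which can hide differences between groups. RAW cells may keep secreting enough, so check both collections by TNF ELISA.
6. When the C2C12s reach about 90% confluence, switch to equal parts conditioned medium from step 4 and fresh DMEM, with horse serum at 2% final. Change daily for four to five days. Include M0 medium and ordinary differentiation medium as controls.
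7. Fix in 4% paraformaldehyde, permeabilise, and stain for myosin heavy chain (MF20) with DAPI. In five random fields per well, score the percentage of all nuclei inside myosin positive cells with at least two nuclei. That's your fusion index.

Expect M1 medium to reduce fusion if its cytokines persist, while any M2 benefit may be modest. Record total nuclei too, since toxicity can masquerade as poor fusion, and drop to 25% conditioned medium if cells are being lost. Aim for three independent batches.

If TNF largely disappears after washing, run a cytokine panel on the early media and rebuild each from recombinant proteins, omitting the stimuli. This captures only what you measured, so check that adding the stimuli back reproduces the early medium's effect at matched serum.

While making your first batch, check that your C2C12s fuse well in horse serum alone. Stocks that have been allowed to reach confluence often don't, and you'll want to know early in a rotation.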